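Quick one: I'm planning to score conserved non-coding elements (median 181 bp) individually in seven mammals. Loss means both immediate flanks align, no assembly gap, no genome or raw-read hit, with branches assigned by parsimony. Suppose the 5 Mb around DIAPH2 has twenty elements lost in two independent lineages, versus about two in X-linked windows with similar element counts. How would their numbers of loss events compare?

Twenty elements each lost twice represent forty element-by-lineage losses, against about four in a comparison window. Whether these are also separate events depends on whether one mutation can be counted several times.

A large deletion could remove many neighbours at once, and that error would not cancel if DIAPH2 were unusually prone to such deletions. However, it would also remove the immediate flanks of the elements inside it, so they would fail the stated criterion. A scored loss has surviving sequence on both sides, which separates it from the next. An occasional very close pair might share a deletion, but erasing a tenfold contrast would require about ten scored elements per event. That is implausible for elements of about 181 bp with their own flanks retained.

The windows might also differ in background deletion rate or in how many elements can be scored. Using X-linked windows with similar element counts matches chromosome-wide influences and the number of targets, while the gap and raw-read checks remove most false absences. Modest differences in scorability would not give a tenfold excess. A higher local deletion rate or shorter elements could contribute, but those would explain why more complete losses occurred without making the events any less separate.

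The DIAPH2 region should therefore have roughly ten times as many loss events among these twice-lost elements, about forty versus four, with the exact ratio limited by the small comparison count. This is a real concentration of separate, local losses, although the count alone does not distinguish mutation from selection as its cause.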